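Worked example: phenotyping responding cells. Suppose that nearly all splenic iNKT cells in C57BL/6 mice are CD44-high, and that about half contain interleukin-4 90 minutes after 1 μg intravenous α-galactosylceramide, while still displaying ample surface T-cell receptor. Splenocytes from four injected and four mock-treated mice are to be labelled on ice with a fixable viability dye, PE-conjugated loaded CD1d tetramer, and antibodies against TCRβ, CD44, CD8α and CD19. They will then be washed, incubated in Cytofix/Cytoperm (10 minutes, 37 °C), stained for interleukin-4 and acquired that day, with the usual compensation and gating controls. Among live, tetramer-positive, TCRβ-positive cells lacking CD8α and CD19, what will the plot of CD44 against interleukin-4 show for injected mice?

The step I would look at hardest is the warm fixation, since it comes after surface labelling and could in principle cost you tetramer or CD44 signal. To change the plot, it would have to push brightly stained cells into the negative population. That is unlikely, because formaldehyde rapidly crosslinks the bound reagents in place and halts internalisation and shedding, while PE tolerates ten minutes of this treatment well. Some dimming is possible, but you have ample surface receptor at this time point, so the responding cells should stay within the gate.

The other question is whether interleukin-4 will be visible without brefeldin A or monensin. Cells that are making cytokine slowly often need a secretion block, but iNKT cells respond to α-galactosylceramide with a strong, synchronous burst, and your premise is that half already contain the protein at 90 minutes. Keeping them on ice until fixation limits its release. Just use saponin-containing Perm/Wash buffer for the intracellular stain and its washes, since that permeabilisation is reversible.

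You should therefore see nearly all events in a CD44-high band, with roughly half positive for interleukin-4 and half negative. With CD44 on the vertical axis, the upper two quadrants will be about equally filled and the lower two nearly empty. The positive cells may form a continuous spread from the negatives, so use the mock-treated mice, which should be similarly CD44-high with almost no interleukin-4, to help place the boundary. High CD44 here reflects the cells' existing memory-like phenotype, and interleukin-4 is what marks their response to the injection.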